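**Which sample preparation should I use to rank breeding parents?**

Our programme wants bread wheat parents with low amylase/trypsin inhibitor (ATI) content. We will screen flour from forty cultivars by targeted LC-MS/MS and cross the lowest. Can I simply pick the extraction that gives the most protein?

Measured ATI depends on the extraction, and bulk protein is a poor guide. Some wheat flours give higher totals with ammonium bicarbonate than with hot propanol/Tris/DTT plus acetone precipitation, so a parent could look misleadingly low.

Extract 50 mg twice in 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8, 22°C, 30 minutes), centrifuge, and vacuum-dry the pooled supernatants. Reports from different labs are mixed, so compare both workflows per gram on one flour, in triplicate with labelled standards. Screen with bicarbonate unless propanol keeps up on your targets.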